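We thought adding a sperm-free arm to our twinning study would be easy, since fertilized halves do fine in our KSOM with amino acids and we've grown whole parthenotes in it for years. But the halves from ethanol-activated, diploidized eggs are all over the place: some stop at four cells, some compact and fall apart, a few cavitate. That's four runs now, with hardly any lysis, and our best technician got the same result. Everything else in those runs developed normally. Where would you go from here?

I'd change the medium first. KSOM with amino acids can support whole parthenotes and fertilized halves yet fail parthenote halves, so your healthy controls don't clear it. The reason is unknown, and it may not hold for every preparation or strain. With four runs, two operators and normal controls, I wouldn't blame the handling.

Divide one activation batch between your KSOM and a commercial single-step human IVF medium, such as SAGE 1-Step or G-TL, with about 25 pairs each and your usual controls. Keep only eggs with two pronuclei and no second polar body, since haploids and immediately cleaved eggs can pass for good 2-cell embryos. Split within five hours of first cleavage, as parthenotes may not be on the fertilized embryos' clock. Grow each half in 75 µl in a round-bottomed 96-well plate, without oil, for 72 hours at 37°C in 6% CO₂.

Count pairs giving two, one or no blastocysts, and size the study from that yield. Recheck a day later, and stain some for DNA, CDX2 and SOX2, since a cavity doesn't guarantee an inner cell mass. If the new medium works, move both arms into it, because medium also affects cell numbers in fertilized halves.

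If both media fail, try the activation, because ethanol gives a single calcium rise and can cause chromosome segregation errors. Sisters failing together would fit that. Collect eggs 14 to 16 hours after hCG and compare ethanol with 10 mM strontium chloride in calcium-free medium, with 5 µg/ml cytochalasin B, for four to six hours.

In that run, also compare intact parthenotes, zona-free whole ones, separated and reaggregated pairs, and single halves, about 20 each. If zona-free wholes fail, shorten the zona treatment and use microwells. If only the reaggregated pairs and halves fail, suspect the separation and cut any time in calcium-free medium. If only singles fail, they are coping badly with reduced mass, so try small drops with narrow microwells and 5% oxygen.

If well-selected strontium halves still fail in several media, I'd treat that as a possible result of the twinning study, and confirm it in a second strain before optimizing further.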